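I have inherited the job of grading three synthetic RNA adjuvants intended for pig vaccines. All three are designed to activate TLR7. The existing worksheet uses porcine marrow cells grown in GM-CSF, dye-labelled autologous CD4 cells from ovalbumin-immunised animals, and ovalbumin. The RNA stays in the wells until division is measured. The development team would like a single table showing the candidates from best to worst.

My concern is that a low score could mean either weak stimulation or strong suppression. Mouse GM-CSF dendritic cells answer TLR7 ligands with nitric oxide and PGE2, both of which stop T cells dividing. I cannot assume pig cells behave alike, so I will test both routes.

An L-NMMA control alone could falsely reassure me, since PGE2 would keep proliferation down. From plating, I need solvent, 40 μM L-NMMA for nitric oxide synthase, 10 μM indomethacin for cyclooxygenase, and the combination. These are mouse doses, which I will adjust against residual nitrite and PGE2.

Each RNA response gets divided by the ovalbumin-only response under matching drugs, because the baseline can rise too. I will also count dead CD4 cells with and without antigen.

My table will show doubly blocked stimulation beside unblocked proliferation, death and mediator levels. A candidate that excels only after rescue could disappoint in animals, while a less suppressive one could do better. Even in mice that evidence is slim, so the final order must come from immunised pigs.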